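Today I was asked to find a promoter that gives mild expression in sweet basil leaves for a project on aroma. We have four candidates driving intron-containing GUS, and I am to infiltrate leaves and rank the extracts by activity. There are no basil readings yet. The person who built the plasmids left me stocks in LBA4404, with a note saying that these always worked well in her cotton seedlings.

I cannot assume her success will carry over. LBA4404 can outperform GV3101 roughly tenfold in cotton, though that figure is tentative, yet it barely works in some hosts. Poor delivery would hide exactly the mild promoter I want. I will first test one reliable reporter in LBA4404, EHA105 and GV3101, each with a promoterless control, and measure a basil wound marker against untreated leaves. I will start with 0.01% Tween 20, since Silwet L-77 can add stress. Then all four candidates go into whichever strain gives clear signal with tolerable wound induction.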